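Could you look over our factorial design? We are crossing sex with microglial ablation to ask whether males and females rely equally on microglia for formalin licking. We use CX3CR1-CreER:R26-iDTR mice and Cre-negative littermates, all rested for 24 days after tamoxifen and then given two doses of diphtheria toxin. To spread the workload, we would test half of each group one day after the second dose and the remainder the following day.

Stagger the injections so that every batch receives formalin and is scored three days after its own last dose. On both days you propose, dorsal root ganglion macrophages will probably be depleted along with microglia, because the rest after tamoxifen does not protect them. They can promote pain too, so a sex-by-ablation interaction could come from either population. By day 3 their numbers are back, while spinal microglia are still mostly gone.

The support for this interval is slim, so check it in each sex. Sample about six mice per point before toxin and on days 2, 3 and 4. Measure Iba1-positive cell density in dorsal horn and lumbar ganglia, and F4/80-positive density in paw skin. Divide by control values, and take the first day with ganglia and skin near one and cord still low.

Stain those same tissues from your behavioural animals. A selective fall in late-phase licking is no substitute, since macrophage depletion can also cause it. When reporting, acknowledge that brain microglia were ablated and that replenished macrophages may behave abnormally.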